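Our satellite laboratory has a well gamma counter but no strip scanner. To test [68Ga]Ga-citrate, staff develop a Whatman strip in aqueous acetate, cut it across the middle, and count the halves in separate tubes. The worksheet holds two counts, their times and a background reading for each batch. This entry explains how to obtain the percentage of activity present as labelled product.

Cut-and-count data arise when the solvent carries each species along the strip and everything on one piece is summed into a single number. The upper count represents product only if impurities stay below the cut. On paper in aqueous acetate, free gallium can settle at two positions, roughly Rf 0.2 and 0.95. The second matches the citrate, so no cutting position separates them. Were half the free gallium to move up, a batch of 88% purity would read 94%. The real proportion is not established, so do not apply a correction factor.

1. Replace the paper with iTLC-SG. This matters most, because it holds free gallium near 0.1 while product reaches about 0.9.
2. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, giving about 0.1 M of each.
3. Spot a few microlitres of generator eluate and product on separate strips, develop for 8–10 cm, and count in 1 cm slices. Reports from different laboratories conflict, so confirm that your eluate forms one peak near the origin with nothing in the product zone.
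4. If that check fails, try iTLC-SG in methanol/acetic acid (9:1), which should also retain free gallium, and repeat the controls.
5. Develop batch samples identically so that the control positions apply. Cut at the baseline between those positions, around Rf 0.5.
6. Count both pieces in the same geometry and within the counter's linear range. Subtract background and correct to a common time, because 68Ga halves in about 68 minutes.
7. Calculate purity (%) = 100 × upper / (upper + lower). The customary requirement is above 95%.
8. Run another iTLC-SG strip in acid-citrate-dextrose solution A, which carries both free gallium and product upward. Colloid (%) = 100 × origin piece / both pieces. Do not deduct it from step 7, whose lower piece should already contain it.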